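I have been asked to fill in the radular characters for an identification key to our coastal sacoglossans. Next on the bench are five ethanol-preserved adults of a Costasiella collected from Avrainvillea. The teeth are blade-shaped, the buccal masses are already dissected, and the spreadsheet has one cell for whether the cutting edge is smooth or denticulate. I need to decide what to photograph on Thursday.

Teeth within one sacoglossan radula can differ, and the difference need not follow age. In Elysia, an old descending tooth can bear denticles while the active tooth has none. The evidence is thin, and I don't know whether Costasiella does this, but photographing only the active tooth would never tell me.

So I need the scanning electron microscope, since fine denticles can escape light optics. I'll lay each radula on its side, take an overview and number outward from the active tooth. Most of Thursday goes to coverage: the whole edge of every accessible, fully formed tooth, through the ascending limb and right to the end of the descending limb.

Each position gets a score and a damage note. I'll tilt before calling anything smooth, and mark hidden, dirty or broken edges unscorable. Then I'll tally denticulate over scorable teeth by limb and animal.

If both states turn up together, the cell reads "smooth or finely denticulate within one radula", I illustrate both, and the key's couplet needs other characters. Plain "smooth" requires both limbs to lack denticles, with my coverage and resolution stated.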